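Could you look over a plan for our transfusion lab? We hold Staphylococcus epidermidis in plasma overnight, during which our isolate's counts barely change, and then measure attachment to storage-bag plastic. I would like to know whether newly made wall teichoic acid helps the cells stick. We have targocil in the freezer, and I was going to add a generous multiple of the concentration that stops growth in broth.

Dosing from broth potency is customary, but it cannot establish inhibition in non-dividing cells. In serum-incubated S. aureus, targocil can leave teichoic acid elevated where first-step inhibitors prevent the rise. Your species needs its own check.

Compare targocil with tarocin A1 and tunicamycin, separately and at sublethal doses. From equal cell numbers, measure polymer by alcian blue-stained native gel and D-alanine enzymatically. Confirm that plasma raises both, then calculate (inhibitor − broth)/(plasma − broth) for each. Interpret attachment only where values approach zero, and look for agreement between the two first-step inhibitors.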